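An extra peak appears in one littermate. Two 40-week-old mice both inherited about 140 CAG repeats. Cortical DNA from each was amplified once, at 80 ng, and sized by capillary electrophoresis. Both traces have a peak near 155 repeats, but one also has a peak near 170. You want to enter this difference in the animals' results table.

First establish that the peak recurs. Expanded peaks can move and change height between PCRs despite an input of some 10,000 genomes, possibly because few long templates amplify. Run at least three to five new reactions from each mouse, and from every other animal in the table. Reinjecting the old product tests only the instrument. Normalize by area, match peaks within a tolerance well below their spacing, and record mean position and height, standard deviations and the number of reactions showing each. Flag the extra peak if it appears inconsistently or averages away.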